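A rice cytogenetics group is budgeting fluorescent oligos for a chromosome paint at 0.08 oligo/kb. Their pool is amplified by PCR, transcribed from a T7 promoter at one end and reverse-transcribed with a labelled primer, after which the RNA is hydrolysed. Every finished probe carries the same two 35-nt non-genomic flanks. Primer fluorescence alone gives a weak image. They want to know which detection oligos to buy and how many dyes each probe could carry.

Most people would buy two dual-labelled secondaries, one complementary to each flank, and here that is correct. The number follows from the strands present. When double-stranded PCR product is hybridized, both strands bind and expose four different flanks, requiring four secondaries. Reverse transcription of this RNA yields just one DNA strand, so one strand × two flanks = two sites. Filling both gives at most 1 + 2 × 2 = five dyes, including the primer's. Order the usual pair against the finished DNA's flanks. Their complements would have no probe site to bind.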